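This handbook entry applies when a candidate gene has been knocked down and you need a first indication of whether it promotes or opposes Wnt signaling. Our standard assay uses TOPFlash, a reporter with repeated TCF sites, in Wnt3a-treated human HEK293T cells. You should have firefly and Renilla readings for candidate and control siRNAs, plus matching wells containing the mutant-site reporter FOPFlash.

1. Note the system. In the L4 worm gonad, losing LIT-1-driven POP-1 export can brighten POPTOP despite weaker signaling, although reports are mixed. HEK293T cells signal mainly by stabilizing β-catenin, so the usual reading applies.
2. Divide firefly by Renilla to correct for transfection, then normalize to control siRNA.
3. Check that FOPFlash stays flat and β-catenin knockdown lowers TOPFlash, which confirms specificity and direction in your hands.
4. Call genes candidate inhibitors if knockdown raises the signal and candidate activators if it lowers it, because output here follows signaling.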